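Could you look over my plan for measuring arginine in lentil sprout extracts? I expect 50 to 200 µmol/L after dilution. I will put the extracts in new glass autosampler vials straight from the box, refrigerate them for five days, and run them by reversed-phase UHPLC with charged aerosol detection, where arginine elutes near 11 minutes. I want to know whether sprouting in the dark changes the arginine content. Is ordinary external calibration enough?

Your arginine elutes near 11 minutes on a reversed-phase column, and that settles the question of vials. Unwashed glass can inflate dilute arginine readings in anion-exchange chromatography with pulsed amperometric detection, where arginine is barely retained and overlaps a glass-derived peak that grows during storage. On your method, glass peaks appear at around 2 to 3 minutes, so the retention times imply no interference. Your concentrations also exceed the quantification limit of about 10 µmol/L. Keep your vials, run your usual blank and bracketing standards, and compare the extracts as planned.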